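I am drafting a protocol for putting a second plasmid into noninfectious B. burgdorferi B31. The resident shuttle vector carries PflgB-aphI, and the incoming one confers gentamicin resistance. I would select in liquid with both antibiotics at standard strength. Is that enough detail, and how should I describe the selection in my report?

The usual approach treats growth at 40 µg/mL gentamicin as transformation, but this kind of parent grows there untransformed, needing roughly fourfold more drug than strains with unrelated markers. Titrate yours beforehand under your selection conditions. If it grows at 40, try an inhibitory dose of at least 80, with a no-DNA control. You can safely report your measured inhibitory dose and call the cassette the likely reason for any tolerance. Writing that it causes the tolerance would go too far. Reserve the word "transformant" for clones confirmed by PCR.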